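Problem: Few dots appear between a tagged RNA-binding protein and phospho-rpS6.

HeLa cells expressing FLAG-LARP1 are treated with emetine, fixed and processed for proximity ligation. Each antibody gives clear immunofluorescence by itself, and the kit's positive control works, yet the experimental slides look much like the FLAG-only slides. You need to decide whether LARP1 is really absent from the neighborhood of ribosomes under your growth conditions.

Replace the emetine with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix straight afterward. An irreversible inhibitor seems the safest way to trap a complex, but it holds ribosomes on mRNA without necessarily holding their partners. Both emetine and lengthy, concentrated cycloheximide can deplete dots and bring on eIF2α phosphorylation, a sign that initiation has shut down.

Build the repeat as follows.

1. Prepare vehicle-only cells alongside the mildly treated cells. They show what fixation captures unaided, and a successful pretreatment should roughly equal them. Do not count on drug-induced rpS6 phosphorylation to supply extra dots.
2. Add two separate disruption controls, one with puromycin and one with cycloheximide at 200 µg/ml for an hour. Both should give markedly fewer dots if the association requires active translation.
3. Lyse parallel dishes and probe for phosphorylated and total eIF2α. Probe also for FLAG-LARP1 and phosphorylated and total rpS6, since a scarce epitope can mimic dissociation.
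4. Count dots per cell and work out retained signal as (treated − background)/(vehicle − background), using FLAG-only cells for background. If vehicle is itself at background, the ratio is meaningless and emetine alone cannot explain the problem.
5. Keep the mild treatment if the result is about one and eIF2α phosphorylation remains at the vehicle level. If it fails, cut the time or concentration, or leave the inhibitor out.
6. Run sucrose gradients to confirm that LARP1 travels with polysomes after mild cycloheximide and moves out of those fractions after puromycin.

This advice is based on one protein, so the size of any recovery is uncertain. Phosphorylated eIF2α is a warning sign and has not been shown to cause the loss. A very short emetine pulse might work, but put it through the same checks first.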